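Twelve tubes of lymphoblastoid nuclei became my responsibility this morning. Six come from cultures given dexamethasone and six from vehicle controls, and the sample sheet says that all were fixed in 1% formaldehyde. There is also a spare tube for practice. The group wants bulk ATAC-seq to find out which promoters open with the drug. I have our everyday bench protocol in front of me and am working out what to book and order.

Our everyday 37 °C tagmentation suits native nuclei, which lose transcription start site enrichment when run hotter. Fixation flips that response, so mine should score about half again as high at 55 °C. I will book a thermocycler for 30 minutes at 55 °C and reverse the crosslinks afterwards. Losing a little enhancer coverage is acceptable for a promoter question, but I must order extra sequencing because mitochondrial reads will rise. The evidence is narrow, so I will first split the spare tube between both temperatures and compare enrichment.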